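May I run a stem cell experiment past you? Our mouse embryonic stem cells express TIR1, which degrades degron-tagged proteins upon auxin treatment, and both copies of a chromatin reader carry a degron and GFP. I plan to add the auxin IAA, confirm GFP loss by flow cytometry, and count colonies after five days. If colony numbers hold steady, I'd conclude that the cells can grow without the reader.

Run a second auxin, K-NAA, beside IAA, with matched solvent controls and TIR1-only cells under every treatment. Choose doses those cells tolerate.

In C. elegans larvae with somatic TIR1, NHR-25 depletion arrests most animals on 4 mM IAA and none on 4 mM K-NAA, though neither auxin is stronger for every target. Mouse cells may or may not share this behavior, but if they do, you could miss a growth defect despite losing GFP.

Repeat any disagreement and report both results. If both are negative with GFP gone, make a knockout before calling the reader dispensable.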